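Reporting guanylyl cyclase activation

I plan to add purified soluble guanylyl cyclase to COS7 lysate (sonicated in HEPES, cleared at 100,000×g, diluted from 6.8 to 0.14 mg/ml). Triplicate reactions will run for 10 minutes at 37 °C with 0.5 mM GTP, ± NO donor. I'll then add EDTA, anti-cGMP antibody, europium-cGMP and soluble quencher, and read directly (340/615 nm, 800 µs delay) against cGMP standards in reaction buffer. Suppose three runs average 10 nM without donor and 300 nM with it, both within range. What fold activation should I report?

I'm comparing lysate samples with buffer standards in a no-wash assay, so I need the lysate to behave like the clean solution such a calibration assumes. It must leave the label and antibody alone, and it must not remove much product.

Optical interference seems unlikely to be large. The 800 µs delay outlasts ordinary biological fluorescence by orders of magnitude, and ultracentrifugation removes most scattering material. The roughly 49-fold dilution leaves only 0.14 mg/ml protein, with cellular nucleotides and other small molecules diluted alongside it, and sonication in HEPES adds no detergent. Residual material could affect quenching or binding, and the basal value is the more vulnerable one: a false contribution of 5 nM would turn a true ratio near 60 into 30. But I see no likely source of that much apparent cGMP in such dilute cytosol, and EDTA and the detection reagents are common to samples and standards. A lysate blank without added enzyme would be an easy confirmation.

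I also wonder about phosphodiesterases, since soluble ones survive the spin and no inhibitor is listed. COS7 cells have modest cGMP-hydrolysing activity, so I'd expect small losses at this dilution over ten minutes. Moreover, both concentrations are below the micromolar Km of an enzyme such as PDE5. Hydrolysis would remove about the same fraction from each, largely cancelling in the ratio, and EDTA then stops it.

With both readings within range, I'd report approximately 30-fold activation by the NO donor, from 300 nM divided by 10 nM, for purified enzyme in 0.14 mg/ml COS7 cytosol under these conditions. I'd give both concentrations alongside the ratio and its spread across the three runs.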